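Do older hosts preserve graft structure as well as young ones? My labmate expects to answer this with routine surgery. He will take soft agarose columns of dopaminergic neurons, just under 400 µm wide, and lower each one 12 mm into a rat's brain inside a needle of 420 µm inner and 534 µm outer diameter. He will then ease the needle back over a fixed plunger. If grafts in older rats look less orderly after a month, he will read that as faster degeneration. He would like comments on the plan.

The fixed plunger should stay, but the tip needs covering. Despite a narrow bore and careful release, an open needle occasionally leaves this kind of graft compressed in rat brain, with crowded cell bodies and undulating axons. Support for this is confined to a few histological observations. The distortion exists from the moment of delivery, however, and appears in thick cleared sections where the graft is uncut. A disordered graft at one month therefore cannot simply be put down to an old host or to the microtome.

Grafts delivered under a sheath retain separate cell body and axon regions, though the two methods were not assessed side by side.

He should cut Isoplast 2510 tubing (559 µm internal, 686 µm external diameter) into 2 cm pieces and close one end of each with an electric bag sealer. Each seal is trimmed to 0.5 mm and snipped three times along the tube's axis. In young and old rats alike, he should lower the loaded, sheathed needle through opened dura, fix it at depth, pull the sheath up until the seal parts, and retract both over the held plunger.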